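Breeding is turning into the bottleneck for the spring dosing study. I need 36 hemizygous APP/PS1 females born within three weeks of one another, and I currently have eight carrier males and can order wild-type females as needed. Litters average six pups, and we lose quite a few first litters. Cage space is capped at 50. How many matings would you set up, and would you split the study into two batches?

I'd split it into two batches of 18 and mate about 32 females for each, reusing the dams. Only a quarter of pups will be carrier females, so 36 requires about 144 pups, or 24 surviving litters. Assuming 70% conceive and a quarter of litters are lost, each mating yields about 0.8 usable females. A single batch therefore needs 46 matings just for even odds and nearly 60 for comfort, which stretches both eight males and 50 cages.

Give each male two females for ten days, then a second pair for ten days. That keeps births within about three weeks and should yield around 25 carrier females. The surplus is useful because some APP/PS1 lines lose animals to seizures. Remate the dams after weaning for a second batch about two months later, when litter survival should be better.

Keeping the dams in pairs takes 16 cages, the males eight, and female weanlings about ten, leaving room for the batches to overlap. Check that your facility allows two litters per cage, since separating pregnant dams could bring you close to the cap. Genotype at 10 to 14 days so that you only house what you need at weaning.

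Order females of the matching background to arrive at seven to eight weeks old, two weeks before pairing, or buy proven breeders if available. Add soiled male bedding three days before mating to encourage estrus. Check plugs and weight gain to catch an infertile male early, provide breeder diet and nesting material, and leave cages undisturbed for the first few days after birth.

Start dosing each batch at the same age, randomize littermates across all treatments, and include batch in the analysis. Check that the second batch will reach dosing age in time. If it won't, or everyone must start together, ask a core or vendor about IVF with your males' sperm, which can deliver the whole cohort within a few days.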